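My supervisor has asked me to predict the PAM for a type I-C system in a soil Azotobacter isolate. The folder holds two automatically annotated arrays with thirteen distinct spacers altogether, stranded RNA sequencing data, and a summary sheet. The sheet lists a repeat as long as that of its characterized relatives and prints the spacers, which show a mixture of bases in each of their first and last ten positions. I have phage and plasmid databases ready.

These arrays are small enough that I wonder about the boundaries. A finder with few good repeat copies can undercall the repeat, leaving an identical stub on every spacer. That would inflate my mismatch counts and could bury the PAM in the aligned region. But a stub would make the spacers begin or end alike, and these vary at both ends. The repeat is the expected length, too. I have nothing to move, so I'll keep the annotation.

I'll take the direction from the RNA data and run all thirteen against the databases, dropping hits that are themselves CRISPR arrays. Partial alignments need extending over the complete spacer before I judge their mismatches. For those that pass, I'll save ten bases on either side, on the strand that reads like the spacer, and merge duplicates so that one heavily sequenced phage can't dominate the logos.

I'm looking for a signal right against the 5′ edge, contributed by several separate spacers. If there is one, I'll report it as a candidate and propose an interference experiment.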